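A layer of 40% iodixanol stops nearly all stallion sperm in a centrifuge tube. Intact and DNA-damaged cells both float on it, so harvesting the band as good sperm carries the damage along.

Similarly, a slow band of guanine-rich DNA on a native gel is readily labelled a complex of several strands, although certain single-stranded folds move just as slowly. In each case, different things reach one place and receive one name.

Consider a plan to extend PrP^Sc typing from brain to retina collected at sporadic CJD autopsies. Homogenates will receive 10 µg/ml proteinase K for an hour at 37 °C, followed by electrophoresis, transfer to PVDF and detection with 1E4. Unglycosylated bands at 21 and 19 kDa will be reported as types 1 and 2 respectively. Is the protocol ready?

It also names things by their destination, and its 19 kDa position, like the floating layer or slow band, may admit more than one. In mildly digested brain, 1E4 can show type 1 and protease-sensitive abnormal PrP there, probably by favouring a short, poorly resistant fragment. If retina does likewise, the eye could wrongly seem to carry a different type from the brain.

The protocol needs revising, since underdigestion can reduce apparent size and sharper separation cannot correct it. Test retina at 0, 5, 10, 25, 50 and 100 µg/ml, with both brain types and non-CJD retina as controls, using 1E4 and 3F4. A misleading band should fade or yield to 21 kDa. Report only what persists above 25 µg/ml, at doses where the controls read correctly.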